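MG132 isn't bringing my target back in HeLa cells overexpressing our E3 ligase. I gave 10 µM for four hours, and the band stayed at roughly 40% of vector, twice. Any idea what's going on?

Four hours may simply be too short. MG132 stops degradation, but the band only recovers through new synthesis, which can be slow. I would consider these causes in order:

1. The target hasn't had time to accumulate. Try 5 µM for 8 and 12 hours, watching toxicity, and compare with equally treated vector cells.
2. The MG132 has gone off. Blot your existing lysates for total ubiquitin. If the smear hasn't increased, use fresh stock or 100 nM bortezomib.
3. The target goes to lysosomes, especially if it is a membrane protein. Try 100 nM bafilomycin A1 for 8 to 16 hours.
4. The ligase lowers its mRNA, directly or indirectly, which RT-qPCR will show.
5. The rescued protein is ubiquitinated or insoluble, so it is missing from the main band. Lyse in hot SDS buffer and look at the whole lane.

Do the ubiquitin blot first, then run vector, wild type and a catalytically dead ligase with DMSO, MG132 or bafilomycin, saving RNA too. If the dead mutant also lowers the target, suspect a noncatalytic effect or, for a cotransfected target, plasmid competition. Recovery with the mutant doesn't prove degradation, since it can lose mRNA repression too. If the mRNA falls and your ligase doubles as a repressor, as parkin does, adding a nuclear export signal to wild type may separate the two activities, provided degradation is cytoplasmic. If it is still unclear, a cycloheximide chase will tell you whether the ligase changes the half-life at all.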